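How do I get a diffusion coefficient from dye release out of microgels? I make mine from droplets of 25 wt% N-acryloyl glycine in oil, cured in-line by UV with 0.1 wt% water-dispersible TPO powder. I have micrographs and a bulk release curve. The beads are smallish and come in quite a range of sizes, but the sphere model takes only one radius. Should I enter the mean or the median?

Bead sizes depend on interfacial tension, and your initiator powder is mostly surfactant. At 0.1 wt%, it can cause jetting and widely scattered radii. Diffusion time scales with radius squared, so neither average is dependable. Remake the beads with 0.001 wt% powder, relying on your 25 wt% monomer and about 20 minutes of in-line UV for curing. This diagnosis is an inference, so leave the flows unchanged and see whether the spread narrows. Fit a fresh release curve once FTIR confirms conversion and the diameter coefficient of variation is under 10%.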